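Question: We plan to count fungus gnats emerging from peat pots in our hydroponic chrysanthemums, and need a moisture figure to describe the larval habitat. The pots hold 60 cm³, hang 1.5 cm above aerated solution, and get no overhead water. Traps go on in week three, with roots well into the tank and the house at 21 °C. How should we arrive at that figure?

Best answer: Start with the fact that your air gap has things running through it. Wet, flexible strands cling together by surface tension, and the narrow spaces between them draw liquid upwards. Anything absorbent at the top then has a water supply.

Your strands are roots. If you describe the peat as dry because nobody waters it, you may report gnats thriving in dry material when they actually came from nearly saturated pots.

In chrysanthemums, just three roots clinging together across a gap like yours can hold the peat above 70% water by volume, while unconnected pots may fall below 30%. One average would hide both habitats.

Look underneath without lifting the pots, since lifting can create bundles. Label each trap as having no roots in solution, separate roots, or a continuous wet bundle. Weigh, oven-dry and reweigh spare pots from every class, calculating percent water as 100 × grams lost / 60. Then report each class's frequency and moisture beside its gnat counts.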